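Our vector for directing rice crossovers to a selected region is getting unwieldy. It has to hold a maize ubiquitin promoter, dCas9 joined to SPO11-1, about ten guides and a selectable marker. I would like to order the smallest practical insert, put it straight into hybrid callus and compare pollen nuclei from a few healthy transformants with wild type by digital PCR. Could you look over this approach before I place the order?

Most people would first save space by ordering only the SPO11-1 coding sequence. In rice, that saving is likely to cost you the activity. With your promoter, the genomic fusion can restore fertility to spo11-1 mutants, whereas the intronless form should not be expected either to rescue them or to add crossovers. The reason is unresolved. Accept the larger insert and proceed as follows.

1. **Establish rescue before making hybrids.** Introduce the intron-containing fusion, and separately dCas9 alone, into callus from the seed of a spo11-1 heterozygote. Genotype the regenerants and score fertility in the nulls. Healthy, fertile wild-type transformants prove nothing about activity. Verify that the protein stays whole in anthers, as detached SPO11-1 might account for rescue.

2. **Widen the screen.** A few hybrid events will rarely suffice, and half or more of your guides may accumulate poorly. Select on full-length protein, separate assays for each guide and ChIP-qPCR at the target.

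3. **Add a parental control.** Mix pollen from the two parents and assay it with the transgenic and wild-type hybrids. Its apparent recombinants are all errors, typically a few per thousand, which is about the size of the genuine signal. Eliminate poorly discriminating probes. A 26,000-partition well should receive 1,000–2,000 nuclei and will yield roughly 200–400 genotypes.

4. **Subtract before dividing.** Convert each recombinant count to a fraction of genotyped nuclei, then compute (transgenic − mixture)/(wild type − mixture). Include sampling error from all three terms. Show the uncorrected ratio as well, noting its bias toward one.

5. **Confirm in the next generation.** Assay progeny that retain heterozygosity across the target, with guide-free siblings carrying the fusion as controls. Cross-check the baseline using F2 plants, dividing recombinant chromosomes by twice the plant count.

The case for stimulation is still slim, and laboratories disagree. A working fusion may leave your region unchanged, so complete that last check before relying on the line.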